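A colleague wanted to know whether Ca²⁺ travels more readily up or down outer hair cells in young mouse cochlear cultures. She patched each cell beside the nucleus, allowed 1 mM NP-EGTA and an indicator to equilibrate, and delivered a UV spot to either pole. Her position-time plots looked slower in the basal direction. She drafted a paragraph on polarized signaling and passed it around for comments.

The claim needs confirmation in unpatched cells, because the slow direction is also the direction of the pipette. Whole-cell access removes native buffers and connects the cytoplasm to a large reservoir of unphotolyzed cage, which binds Ca²⁺. A signal approaching that reservoir is probably weakened as it goes. The arrangement can cut apparent speed to roughly a third and make nearly symmetric spread look strongly polarized. Additional patched cells would repeat the bias, and a mid-cell pipette is an untested fix that leaves the suspected sink in the path.

She should load the cultures with membrane-permeant esters. Starting from 4 mM stocks in DMSO, she should freshly dilute NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM containing 250 µM sulfinpyrazone. The tissue needs 40 minutes at 37°C and three rinses in L-15, followed at once by imaging at room temperature. Confocal sectioning will help if surrounding cells are bright.

With no electrode attached, she can aim a roughly 5 µm UV spot at one pole. The exposure should begin around 5 ms and increase only until the opposite pole gives a measurable signal. She should then express every pixel as (F − F₀)/F₀, where F₀ is its mean before the flash, plot that by axial position and time, and take speed as the slope of distance against half-rise time.

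She will lose control of concentration, so apical and basal flashes must be compared within a loading batch and at matched response sizes. If larger responses have longer plateaus, the indicator may be saturating and the flash should be reduced. Passive diffusion should keep the spatial maximum at the spot, while a later maximum elsewhere points to stores.

The sink explanation is unproven, and a slight natural bias remains possible. Her paragraph can stand if the difference survives in intact cells.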